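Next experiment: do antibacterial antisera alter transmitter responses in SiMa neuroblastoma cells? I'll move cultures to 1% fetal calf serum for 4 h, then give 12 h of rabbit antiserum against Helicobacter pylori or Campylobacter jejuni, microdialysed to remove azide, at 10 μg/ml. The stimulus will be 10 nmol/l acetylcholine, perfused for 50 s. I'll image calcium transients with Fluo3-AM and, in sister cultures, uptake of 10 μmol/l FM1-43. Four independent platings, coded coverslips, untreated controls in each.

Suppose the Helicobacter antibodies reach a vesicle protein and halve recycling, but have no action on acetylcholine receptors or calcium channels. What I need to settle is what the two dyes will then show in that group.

Fluo-3 reports the calcium rise that follows receptor activation, which is upstream of vesicle fusion. FM1-43 labels membrane retrieved after fusion, so it depends on recycling. A block at a vesicle protein should therefore separate the two readouts.

Could 12 h of antiserum simply make the cells sick and depress both? That would need appreciable toxicity, but the azide has been removed, 10 μg/ml is a modest dose carrying very little rabbit complement, and the controls share the low-serum medium. Cells sick enough to lose half their recycling would also be likely to load Fluo-3 poorly or show raised resting calcium and weaker transients, which I'd see in the sister cultures. General toxicity gives me no good reason to change the prediction.

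The Helicobacter group should show acetylcholine-evoked calcium transients similar to untreated controls in amplitude, time course and proportion of responding cells. Its stimulus-dependent FM1-43 uptake should fall to roughly half of control after background subtraction, with raw fluorescence falling somewhat less because nonspecific staining remains.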